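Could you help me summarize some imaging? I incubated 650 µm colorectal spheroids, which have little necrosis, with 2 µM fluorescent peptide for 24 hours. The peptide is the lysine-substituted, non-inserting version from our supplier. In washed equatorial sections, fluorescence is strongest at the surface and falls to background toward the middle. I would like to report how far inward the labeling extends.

Read this as ordinary surface-weighted labeling, and measure the depth of the decline.

Expecting a fade toward the center goes wrong when large spheroids spend a day with an acid-inserting peptide such as pHLIP variant 3. Retention in acidic tissue can then outweigh limited penetration and make the core much brighter than the rim. Your peptide is the non-inserting version, so that source of accumulation is absent and the usual analysis applies.

1. Subtract background measured in unlabeled spheroids imaged with the same settings.
2. Trace each section's edge and average intensity by distance from it, using bins of 20 µm or narrower.
3. Divide each profile by its outermost value.
4. Record the depth where intensity falls to half, and where it becomes indistinguishable from background.
5. Report the mean and spread across spheroids.

Call the result labeling depth, because washed sections show the peptide that stayed bound. The dark center is expected with this reagent and says nothing about the pH there.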